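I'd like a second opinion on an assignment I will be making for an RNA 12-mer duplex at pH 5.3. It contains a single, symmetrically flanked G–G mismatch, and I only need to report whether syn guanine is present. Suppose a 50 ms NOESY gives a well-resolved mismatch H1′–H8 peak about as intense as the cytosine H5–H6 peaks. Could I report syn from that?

Yes. The trouble with these mismatches arises when peaks are broadened and a weak NOE is taken as proof of anti. Your peak would be strong and resolved, at a mixing time short enough to keep spin diffusion small. That requires H1′ and H8 to be close, which indicates a syn population whether or not the guanines also trade orientations.

Confirm the intraresidue assignment, integrate the peak against the cytosine reference and the Watson–Crick guanines as usual, and report that syn guanine is present.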